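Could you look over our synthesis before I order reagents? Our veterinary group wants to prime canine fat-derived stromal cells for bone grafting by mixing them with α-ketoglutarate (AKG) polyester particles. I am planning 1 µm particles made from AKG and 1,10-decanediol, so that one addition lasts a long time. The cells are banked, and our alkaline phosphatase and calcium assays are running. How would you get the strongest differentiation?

The decanediol stands out. Your cells may engulf these particles, receiving as many diol molecules as AKG, and that formulation can suppress bone differentiation and worsen macrophage inflammation. Put cell tolerance ahead of slow hydrolysis. Order 1,8-octanediol, whose particles tend to aid differentiation with little effect on macrophages, and react it 1:1 with AKG under vacuum for 36 hours at 120 °C. Then try smaller or more hydrophilic particles for extra activity. This ranking is unconfirmed in dog cells, so run both assays with finished particles, free diol, size-matched PLGA and untreated wells.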